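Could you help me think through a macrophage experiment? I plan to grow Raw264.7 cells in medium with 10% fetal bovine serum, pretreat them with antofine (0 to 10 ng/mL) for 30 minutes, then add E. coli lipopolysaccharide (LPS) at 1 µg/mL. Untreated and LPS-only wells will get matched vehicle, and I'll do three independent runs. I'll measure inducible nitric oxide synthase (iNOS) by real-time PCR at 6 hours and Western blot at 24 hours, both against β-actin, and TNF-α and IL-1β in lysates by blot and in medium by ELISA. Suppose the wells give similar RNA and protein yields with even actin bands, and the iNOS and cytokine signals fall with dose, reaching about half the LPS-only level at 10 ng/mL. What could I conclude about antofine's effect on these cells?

The first question is whether the mediators fall because fewer living cells remain to make them. Antofine inhibits the growth of some cell lines at nanomolar concentrations, and 10 ng/mL is roughly 28 nM, so toxicity deserves consideration. However, explaining a halving of secreted cytokine this way would require losing something like half the cells, which should visibly reduce RNA and protein recovery. Even actin bands alone would prove little when equal protein is loaded, but similar yields per well argue directly against such a loss. The iNOS transcript also falls relative to actin at only 6 hours, and the lysate signals fall per unit of protein. Cell death is therefore an unlikely explanation, although a parallel viability assay would document this.

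A second question is selectivity. Alkaloids of this family can slow protein synthesis, which would affect newly induced proteins more than the existing pool of stable actin. A severe block is hard to reconcile with preserved protein yield at 24 hours, and the lower iNOS mRNA shows that the effect extends beyond translation of iNOS itself. Partial inhibition could still contribute, since iNOS induction depends partly on newly made signalling proteins. That bears on how antofine suppresses the response, while leaving the suppression itself intact.

The supported conclusion is that antofine pretreatment dose-dependently dampens the LPS-induced inflammatory response of Raw264.7 cells, lowering iNOS mRNA and protein, TNF-α and IL-1β to about half at 10 ng/mL without evident cell loss. Because the cytokines fall in both lysate and medium, the result indicates reduced production rather than simply blocked secretion. This is reasonably described as anti-inflammatory activity in this cell model, with the molecular target and pathway still to be established.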